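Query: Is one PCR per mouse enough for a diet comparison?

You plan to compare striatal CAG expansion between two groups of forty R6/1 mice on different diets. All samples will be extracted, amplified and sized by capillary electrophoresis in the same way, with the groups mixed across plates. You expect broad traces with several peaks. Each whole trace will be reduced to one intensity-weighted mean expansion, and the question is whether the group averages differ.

Yes, it is enough for this design.

Single reactions cause trouble when the result is the position or height of a particular peak in a particular mouse. Local peaks from expanded R6/1 striatum vary somewhat between PCRs of the same extract, so an apparent difference between two animals can belong to the reactions. That kind of work calls for measuring the scatter in six to eight independent PCRs before any peak table is built.

Here, each trace becomes one number, and those numbers are compared across groups. No conclusion depends on identifying a peak. Whatever the reaction adds to a mouse's value is already part of the scatter within its group, alongside the biological variation, and so it is already reflected in the standard error of the difference. Because both groups are processed alike, it favors neither diet.

Apply your usual trace quality criteria and the same signal threshold throughout, and repeat any failed reactions. Run one PCR for each of the eighty mice, and report the difference in mean expansion with its confidence interval.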